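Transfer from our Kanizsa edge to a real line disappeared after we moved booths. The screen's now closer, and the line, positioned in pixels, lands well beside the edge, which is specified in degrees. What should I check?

Fix the misalignment first, since it's very likely the cause. These aftereffects are local, so a line beside the adapted edge can show little or no transfer. With the screen closer, a fixed pixel offset covers more degrees, while a stimulus specified in degrees is redrawn using fewer pixels if the monitor profile has been updated.

- Measure the eye-to-screen distance and visible screen width, and confirm that these and the resolution match the profile the script actually loads.

- Specify the line's position, length and width in degrees, from the same origin as the edge. Recover the original values using the old booth's geometry, and convert anything else still in pixels.

- Draw the line and inducers together. The line should sit on the illusory edge, between the inducers, at every test location.

- Check the scale with a ruler. At 57 cm, one degree is about 1 cm. A chin rest will keep it that way.

Then rerun one or two observers who showed transfer before. If it's still missing, try line-to-line adaptation. Failure there suggests timing or response coding, especially if the refresh rate changed. If that works, check fixation, inducer contrast, gamma and room lighting, as the illusory edge may now be weaker.

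Keep the data collected since the move separate, because they tested a different retinal location.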